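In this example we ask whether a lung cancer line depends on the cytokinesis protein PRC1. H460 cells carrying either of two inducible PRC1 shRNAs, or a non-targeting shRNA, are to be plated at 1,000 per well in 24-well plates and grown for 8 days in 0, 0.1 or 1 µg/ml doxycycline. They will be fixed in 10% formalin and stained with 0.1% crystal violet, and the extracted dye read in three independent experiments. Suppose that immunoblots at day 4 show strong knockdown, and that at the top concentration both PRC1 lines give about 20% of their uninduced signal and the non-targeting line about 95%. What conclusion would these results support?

The first question is whether the loss of signal belongs to PRC1 depletion or to the means of producing it. Doxycycline can slow growth by inhibiting mitochondrial translation, but it would have to cause most of an 80% reduction to change the interpretation, and the non-targeting line loses only about 5% at the same concentration. An off-target shRNA effect is also unlikely, because two different sequences give the same phenotype alongside confirmed knockdown. Comparing each line with its own uninduced wells accounts for differences in plating and baseline growth.

The second question is what the dye measures. Crystal violet reports attached biomass, and cells that fail cytokinesis can become large and multinucleate, each binding more dye than a normal cell. The residual 20% may therefore represent fewer than 20% as many cells. Similarly, fast-growing H460 controls may approach confluence by day 8, which would narrow the measured gap. Both effects tend to understate the defect, and neither could create it. The uninduced wells are the ones most likely to plateau, while a fivefold deficit is too large to be plausibly explained by altered staining alone.

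The results would therefore support the conclusion that H460 cells depend on PRC1 for normal population growth in culture, with knockdown reducing adherent biomass by about 80% over eight days. An intermediate effect at 0.1 µg/ml would add support, although that concentration may already induce the shRNAs fully. The figure should not be read as 80% cell killing, since arrest, failed division and death all lower the endpoint. Confirming cytokinesis failure would require imaging or DNA-content measurements, and claiming a cancer-selective dependency would require comparison with proliferating normal cells.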